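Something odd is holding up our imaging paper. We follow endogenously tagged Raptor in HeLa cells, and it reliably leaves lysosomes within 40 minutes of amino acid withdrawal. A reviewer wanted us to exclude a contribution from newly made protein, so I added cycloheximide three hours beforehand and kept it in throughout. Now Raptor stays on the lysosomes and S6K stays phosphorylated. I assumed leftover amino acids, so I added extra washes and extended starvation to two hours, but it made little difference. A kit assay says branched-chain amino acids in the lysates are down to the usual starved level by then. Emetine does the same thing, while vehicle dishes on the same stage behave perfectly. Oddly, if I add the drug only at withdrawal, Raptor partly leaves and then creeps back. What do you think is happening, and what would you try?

My best bet is that you're losing a short-lived protein needed to keep the Rag GTPases off during starvation. I'd suspect NPRL2, part of the GATOR1 complex that switches off RagA/B. It turns over quickly when overexpressed, though the endogenous protein may be more stable. Three hours of pretreatment could deplete it beforehand, whereas drug added at withdrawal would let Raptor leave and then return as the protein decays.

The main alternative is that amino acids released by proteolysis accumulate when translation stops. That is the usual explanation for cycloheximide activating mTORC1, and it also fits the rebound. Your branched-chain result argues against it, but the kit misses arginine and could miss a small lysosomal pool.

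I'd try these in order:

1. Vary the pretreatment (0, 15, 30, 60 and 180 minutes), follow Raptor live, and blot matched dishes to see whether NPRL2 loss tracks retention. Timing alone won't settle it, since decay and amino acid sparing can both start within minutes. NPRL2 is hard to detect, so validate the antibody against depleted cells or tag the endogenous gene. Its stable partner NPRL3 is no substitute.
2. Cut the internal amino acid supply during starvation with a ULK1 inhibitor or E64d plus pepstatin A (10 µg/mL each, preloaded), including controls without cycloheximide. Restored release points to recycled amino acids. Avoid bafilomycin, which disturbs Rag signaling itself. Rescue by MG132 would be ambiguous, because it both stabilizes proteins and lowers amino acids. It can also shift NPRL2 into the nucleus.
3. Measure individual amino acids by LC-MS at 40 minutes and two hours, using Lyso-IP if whole-cell levels look fully starved.
4. If NPRL2 holds steady, blot a cycloheximide chase for DEPDC5, KICSTOR subunits, Sestrin2 and CASTOR1. Knocking down whichever protein disappears, including NPRL2, should reproduce the defect if it is responsible. REDD1 is very short-lived and could contribute to the S6K signal, but it acts through TSC, so it explains Raptor retention less well.

Your paper needn't wait for the protein's identity. Quantify the initial departure with drug added at withdrawal, and confirm by puromycin labeling that translation has stopped by then. That would support release beginning without new protein. Show the pretreatment result too, and say that complete, sustained release is sensitive to translation inhibition, without yet assigning a mechanism.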